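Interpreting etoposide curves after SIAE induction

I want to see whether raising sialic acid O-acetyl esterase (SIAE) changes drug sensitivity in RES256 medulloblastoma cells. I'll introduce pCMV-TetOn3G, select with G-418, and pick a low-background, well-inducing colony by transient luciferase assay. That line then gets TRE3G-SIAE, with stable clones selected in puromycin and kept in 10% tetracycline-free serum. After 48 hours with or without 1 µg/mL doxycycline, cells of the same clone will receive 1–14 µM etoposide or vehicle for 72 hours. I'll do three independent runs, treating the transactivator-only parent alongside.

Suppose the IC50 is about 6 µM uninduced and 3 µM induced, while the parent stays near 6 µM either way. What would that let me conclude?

I start with what a viability curve reports, which is surviving cells or their metabolism relative to vehicle. If SIAE did nothing, could doxycycline still shift it? It can affect mitochondria and growth, but then I would expect the parent to shift too, and it stays at 6 µM. Induction might also reduce cell number by itself, so I would normalise each curve to its own vehicle wells and compare their growth.

Could the uninduced cells already be making SIAE from a leaky construct? Tet-On 3G and tetracycline-free serum should keep that low, although the luciferase screen doesn't test the SIAE integration site. Leak would tend to shrink the difference, however, and could not readily create it. With uninduced cells matching the parent and a twofold shift still visible, I see no sign of meaningful masking.

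I would conclude that inducing SIAE makes this RES256 clone about twice as sensitive to etoposide over 72 hours, and that neither doxycycline alone nor baseline clonal differences explain it. I would confirm induction by blot or activity and use a second clone to generalise. Attributing the effect specifically to sialic acid deacetylation would take a catalytically inactive SIAE comparison.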